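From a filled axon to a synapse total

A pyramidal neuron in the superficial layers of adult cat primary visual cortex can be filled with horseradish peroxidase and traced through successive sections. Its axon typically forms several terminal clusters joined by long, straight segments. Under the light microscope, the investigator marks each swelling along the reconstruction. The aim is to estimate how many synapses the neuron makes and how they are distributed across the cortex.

It is tempting to equate each swelling with one synapse. This works within clusters, but only about half of the swellings on linking segments are synaptic. The others contain mitochondria but no vesicles. A raw count shows that linking segments have fewer swellings, yet misses that each is less likely to form a synapse. It therefore nearly doubles their contribution.

First, divide the axon into branched, bouton-rich clusters and straight, sparsely beaded linking segments, and count each compartment separately. Record swelling sizes and your inclusion threshold, since the conversion probably depends on how many tiny swellings you accept.

Second, calculate S = N × p for each compartment, where N is the swelling count and p is the synaptic fraction. This is the essential step. Without a calibration of your own, use:

Total synapses ≈ (cluster swellings × 1) + (linking swellings × 0.55).

Apply this whether or not the segments appear myelinated, but never to boutons already verified as synaptic.

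Third, repeat the calculation with linking fractions of 0.4 and 0.7. The evidence is thin, so the true uncertainty may be wider. The total changes little when clusters dominate, whereas estimates of connectivity between clusters change substantially.

Fourth, check the fractions by electron microscopy if possible. Select swellings under the light microscope from both compartments in several cells, covering every size counted. Follow each completely through serial sections, looking for vesicles and a postsynaptic density. Keep nonsynaptic swellings in the denominator, and compare cells before pooling.

Finally, adjust only the number of synapses. Postsynaptic densities appear similar in size in both compartments, and both contact mainly spiny neurons. This gives no reason to assume weaker linking synapses, although anatomy does not establish physiological strength.

Recalibrate for other species, cell types, ages or labels, especially where boutons commonly form several synapses.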